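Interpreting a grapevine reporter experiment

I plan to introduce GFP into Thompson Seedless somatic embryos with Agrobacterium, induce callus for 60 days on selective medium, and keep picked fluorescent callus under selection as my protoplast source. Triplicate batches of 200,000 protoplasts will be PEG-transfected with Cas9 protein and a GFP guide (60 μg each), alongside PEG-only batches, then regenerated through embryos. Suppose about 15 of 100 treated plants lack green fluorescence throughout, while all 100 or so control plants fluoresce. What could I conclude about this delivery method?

Your readout is a loss of signal, so the first thing to consider is whether the dark plants ever carried GFP. Callus from Agrobacterium-treated embryos can be chimeric, with untransformed cells sheltering among resistant neighbours, and protoplasting would let those cells regenerate on their own. However, they would need to supply about 15% of regenerants to explain your result. Your PEG-only plants come from the same source, and finding no dark plants among 100 puts that background below roughly 3%. Provided you split each protoplast preparation between treatments and regenerate both alike, escapes could explain the odd plant, but not fifteen.

Spontaneous silencing during culture fails as an explanation for the same reason, since the controls also undergo digestion, PEG exposure and regeneration. They lack the protein and RNA, but lasting, plant-wide silencing from a brief exposure to those is much less plausible than cutting and faulty repair at the target.

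You could therefore conclude that PEG delivers active Cas9 and guide into these protoplasts, and that the cells can regenerate, with GFP apparently knocked out in about 15% of recovered plants. Uniform loss fits editing at or near the single-cell stage. Sequencing the target in the dark plants would confirm the mutations and whether they are uniform. The 15% measures knockout recovery and may understate delivery, because some in-frame edits or a remaining intact GFP copy would leave a plant green. Efficiency at endogenous genes, where both alleles usually need disrupting, would have to be measured separately.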